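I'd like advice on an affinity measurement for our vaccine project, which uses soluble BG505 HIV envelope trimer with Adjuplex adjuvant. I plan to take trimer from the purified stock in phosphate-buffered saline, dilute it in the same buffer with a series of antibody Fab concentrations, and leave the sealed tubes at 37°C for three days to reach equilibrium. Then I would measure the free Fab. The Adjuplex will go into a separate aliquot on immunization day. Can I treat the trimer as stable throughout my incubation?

The usual approach is to rely on a protein's stability in buffer, and its flaw is that buffer does not predict behavior in an adjuvant. With about 20% Adjuplex at 37°C, BG505 loses all detectable antibody binding at its apex and receptor-binding site within three days. Anyone holding that mixture warm needs to follow it with antibodies and a native gel. Moving to ISCOMATRIX adjuvant helps only partly, while glutaraldehyde cross-linking preserves the trimer for a week at some risk to particular antibody sites.

Your tubes, however, will contain only trimer, Fab and phosphate-buffered saline. The adjuvant that causes the loss goes into another aliquot and never touches them. BG505 keeps nearly all its binding for a week in this buffer at 37°C, which comfortably covers your three days.

So yes, treat the trimer as stable. You need no added stability test, and cross-linking could alter the very affinity you want to measure. Set up the dilution series with untreated protein, incubate as planned, measure the free Fab and fit the binding curve as you normally would.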